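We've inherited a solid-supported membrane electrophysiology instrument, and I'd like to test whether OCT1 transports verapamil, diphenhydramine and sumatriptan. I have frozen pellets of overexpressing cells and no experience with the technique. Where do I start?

Start with sumatriptan, an established OCT1 substrate. Verapamil and diphenhydramine are lipophilic amines that can generate large signals without any transporter, so you also need parental cell membranes.

1. Run the instrument's cleaning and test routines.
2. Disrupt both cell types by nitrogen cavitation with protease inhibitors, clear debris and pellet at 100,000 g. Enrich plasma membranes on a sucrose gradient and store aliquots at −80 °C.
3. Coat 3 mm sensors with 0.5 mM octadecanethiol for at least 30 minutes, rinse and dry. Add 1.5 µL diphytanoyl phosphatidylcholine (7.5 mg/mL in decane), then 50 µL buffer.
4. Add 2 to 10 µg of briefly sonicated membrane protein and spin at 2,500 g for 30 minutes. Check capacitance and conductance against the manual.
5. Flow buffer, substrate and buffer for one second each, matching pH, osmolarity and DMSO. Establish a signal with 10 mM choline or tetraethylammonium replacing equimolar NaCl.
6. Try 10 to 1,000 µM sumatriptan, then 1 to 100 µM of the others, on at least three sensors per preparation. Recheck your reference between drugs.

Binding also produces transients, so look for slower, inhibitor-sensitive charge movement absent from controls. If the lipophilic pair remain ambiguous, measure short cellular uptake by LC-MS, remembering that passive permeation can hide transport there too.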